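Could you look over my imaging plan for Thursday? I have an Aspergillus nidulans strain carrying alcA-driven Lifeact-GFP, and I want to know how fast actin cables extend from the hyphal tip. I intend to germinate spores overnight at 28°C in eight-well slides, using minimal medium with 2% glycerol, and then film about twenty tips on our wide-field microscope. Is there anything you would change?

Glycerol is the standard choice for moderate alcA expression, but it already produces enough Lifeact to stabilize cables and slow their elongation roughly sixfold, even though colonies grow normally.

Grow and film your hyphae in minimal medium with 2% threonine plus 0.01% glucose instead. Threonine induces alcA while the trace of glucose restrains it, bringing expression below the glycerol level. Cables stay visible and recover most of their dynamics. Measure the glucose carefully, since 0.1% nearly abolishes the signal. Expect around 0.4–0.6 µm/s, and add slightly more glucose if rates approach 0.1 µm/s.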